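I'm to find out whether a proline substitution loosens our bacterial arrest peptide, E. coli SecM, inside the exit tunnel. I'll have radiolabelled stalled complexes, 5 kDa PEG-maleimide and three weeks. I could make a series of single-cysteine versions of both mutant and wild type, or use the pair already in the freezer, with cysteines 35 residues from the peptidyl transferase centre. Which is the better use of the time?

The freezer pair gives me one number each for two things that may differ in more ways than the one I care about. If some other difference feeds that number, I'll credit it to my favourite explanation. Network biologists meet this when disease genes look unusually connected beside random genes. Often part of the gap just reflects the cellular jobs those genes do, and it narrows against controls with similar jobs.

What else feeds my number? How well each chain labels once it's clear of the ribosome. I couldn't have guessed the direction, but for this peptide the compact wild type reaches 40–50%, and extended variants only about a quarter. Shielding by structure outside the tunnel might explain it, though that's untested. Position 35 is already outside, so a mutant that really is looser could label less, and I'd report that proline tightens it.

So I'll make the series, and judge each construct against its own plateau. Cysteines go every five residues from 45 inward to 20, all labelled identically. I'll divide by the plateau and report the interval where labelling halves, extending the scan if either end hasn't flattened. If proline extends the chain, fewer residues should be protected.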